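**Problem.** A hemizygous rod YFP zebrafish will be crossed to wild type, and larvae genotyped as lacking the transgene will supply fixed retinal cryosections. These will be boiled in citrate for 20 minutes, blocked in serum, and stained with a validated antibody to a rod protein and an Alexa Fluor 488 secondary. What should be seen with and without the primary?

**Solution.** A dye that overlaps a family's reporter raises the question of what processing leaves behind, since an abundant label can stay visible through very rough treatment. Indeed, rod YFP and DsRed can tolerate both borohydride bleaching and boiling that quenches GFP, for reasons unknown. Laboratories report mixed outcomes, so work on carriers calls for checking treated, unstained sections, and for another channel unless quenching is shown. Their green rods might otherwise be nothing but reporter.

A protein can only survive, however, if it was there to begin with. These larvae have no transgene and make no YFP. Expect green rods with the primary, and only ordinary tissue background without it. Use the 488 secondary as planned, and interpret the difference between the slides as antibody staining.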